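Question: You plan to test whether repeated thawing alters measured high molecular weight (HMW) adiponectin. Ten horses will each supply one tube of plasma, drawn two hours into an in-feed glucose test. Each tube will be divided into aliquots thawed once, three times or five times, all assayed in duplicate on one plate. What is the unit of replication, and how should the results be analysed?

Model answer: Variation between assay runs can be dismissed, since there is only one plate. More interesting is that a single component is being measured after a challenge, when it can move even though the overall amount looks constant. Glucose feeding raises HMW adiponectin by around 20–50% despite an apparently stable total, so resting concentrations require pre-meal blood.

To bias this experiment, however, the rise would have to differ between the samples compared. Aliquots from one tube all carry the same rise, so it cannot create a thawing effect. Use the two-hour plasma as planned. Average the duplicates, express each result relative to that horse's once-thawed aliquot, and report the changes with confidence intervals, treating the ten horses as the replicates.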